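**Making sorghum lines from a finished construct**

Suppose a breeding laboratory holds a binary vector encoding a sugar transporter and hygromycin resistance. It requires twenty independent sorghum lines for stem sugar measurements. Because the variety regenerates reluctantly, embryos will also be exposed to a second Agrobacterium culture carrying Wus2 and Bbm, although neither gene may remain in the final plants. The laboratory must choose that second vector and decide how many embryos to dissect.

This arrangement, called altruistic transformation, divides the work between two cells. One receives the morphogenes and produces WUS protein, while its neighbour receives the transporter and becomes the plant. Success therefore depends on producing enough WUS to act beyond its source. The second vector should place both Wus2 and Bbm under a strong promoter such as maize PLTP.

Borrowing the Axig1:Wus2 cassette from a successful single-vector system is a natural mistake. Its weak expression serves the host cell but can leave neighbours unstimulated, giving no trait-bearing plants despite efficient DNA delivery. Promoter strength is the probable explanation, although it has not been rigorously isolated. A parallel trial of vectors differing only in that promoter would test it.

With a suitable vector, the cultures are mixed 9:1 in favour of the trait, and shoots are selected on hygromycin. PCR eliminates escapes and morphogene carriers, and junction analysis identifies duplicates. Embryo requirements equal the desired events divided by the clean, independent event rate. At a provisional one in ten, twenty lines require 200 embryos, doubled to 400 for safety.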